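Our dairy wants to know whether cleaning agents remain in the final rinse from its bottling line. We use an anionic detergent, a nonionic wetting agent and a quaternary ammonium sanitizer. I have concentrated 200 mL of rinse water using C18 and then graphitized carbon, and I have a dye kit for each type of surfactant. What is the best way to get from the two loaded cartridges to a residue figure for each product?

Give each cartridge its own collection tube. Your detergent will sit mainly on C18 and your cationic sanitizer mainly on carbon. If you mix the eluates, the detergent can conceal the sanitizer, making the line seem clean, and the sanitizer can overstate the wetting agent in a cobalt thiocyanate test.

Evaporate both eluates, dissolve each in a known volume of water, and use all three kits on each, subtracting matching blanks. Convert readings to amounts, add each product's two amounts, and divide by 200 mL. Before reporting no sanitizer, confirm that both extracts reveal a sanitizer spike.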